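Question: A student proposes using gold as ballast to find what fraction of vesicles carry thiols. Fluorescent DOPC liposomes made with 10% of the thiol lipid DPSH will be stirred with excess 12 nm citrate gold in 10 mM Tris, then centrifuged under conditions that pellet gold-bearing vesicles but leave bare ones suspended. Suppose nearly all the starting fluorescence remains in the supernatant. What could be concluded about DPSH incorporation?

Model answer: Quenching by gold might seem to be hiding pelleted vesicles, but nearly all the starting signal is accounted for in the supernatant. The weakness is that the assay counts a reactive group only when a charged label reaches it. Where label and target are alike in charge and salt is scarce, they seldom touch, so targets that have the group score as lacking it.

The label here is anionic citrate gold, and the target is made anionic by the phosphate of DPSH itself. Vesicles with a full share of DPSH would stay suspended, just like those with none. The result therefore says nothing about incorporation, and taking it at face value would badly underestimate the thiol-bearing fraction.

Thiols alone do not reliably fasten citrate gold to these liposomes, whose charge must first be reversed. The student should titrate them with 1 M HCl to a positive zeta potential, perhaps near pH 2, then add them to unacidified gold in 50 µL portions every three minutes. Two hours of stirring and overnight dialysis against cold Tris should precede the spin. Identically treated thiol-free vesicles are needed to check that any pelleting depends on DPSH.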